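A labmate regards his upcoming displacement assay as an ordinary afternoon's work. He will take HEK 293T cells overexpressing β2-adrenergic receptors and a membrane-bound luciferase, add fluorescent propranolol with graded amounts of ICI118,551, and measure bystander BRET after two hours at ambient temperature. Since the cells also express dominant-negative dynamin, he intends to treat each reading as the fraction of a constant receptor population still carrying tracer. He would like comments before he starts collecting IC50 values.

An IC50 obtained this way would attribute the entire curve to competition, when part of that curve runs in the wrong direction. Under his conditions, small amounts of ICI118,551 increase BRET, although displacement from a constant population can only decrease it. Dominant-negative dynamin does not prevent the increase, so it cannot justify his interpretation. Capping the fit at 100% or deleting the high points would only conceal the mismatch.

The essential revision is to incubate on ice, which brings back a normal one-site curve with a midpoint of roughly 10 nM. He should combine 300 nM tracer with the competitor series, keep tracer-only and tracer-free controls on the same plate, and chill it throughout binding. He can then add 5 μM native coelenterazine and measure at 27 °C. The quantity to fit is the change in the 530/480 nm ratio, as a percentage of the change given by tracer alone.

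Because temperature affects affinity and kinetics, the reported value belongs to those conditions. He should amend his incubation to two hours on ice and proceed.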